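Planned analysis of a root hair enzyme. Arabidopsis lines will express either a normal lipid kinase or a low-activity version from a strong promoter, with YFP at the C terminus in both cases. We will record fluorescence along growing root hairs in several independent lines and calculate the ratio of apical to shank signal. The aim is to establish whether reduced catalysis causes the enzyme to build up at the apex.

The apical ratio will come from an overproduced mutant seen through a single fluorescent partner. Such a mutant can localize differently with another partner even when the wild type does not, so the normal YFP fusion and extra lines cannot exclude a contribution from YFP. The effect is known qualitatively for one ciliary kinase in Tetrahymena, and we must test whether it applies in plants.

Both enzymes will also be fused to monomeric mScarlet, which is unrelated to YFP. The promoter, linker, C-terminal position and ecotype will stay fixed, and the new wild-type fusion will be checked for activity. We will select lines with similar protein abundance, image the four constructs in shared sessions and plot intensity from hair base to apex. The mutant will be compared with its own wild-type counterpart for each label.

If the labels disagree, neither wins by default. We will call the buildup tag-dependent and attempt immunostaining of equally expressed untagged mutant, with null roots as a background control. Work on apical delivery will begin only if the buildup appears with both.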